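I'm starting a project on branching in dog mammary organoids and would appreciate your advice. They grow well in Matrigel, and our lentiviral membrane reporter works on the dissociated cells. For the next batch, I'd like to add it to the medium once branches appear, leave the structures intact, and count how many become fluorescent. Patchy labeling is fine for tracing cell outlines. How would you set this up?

Change the gel before seeding, because lentivirus barely transduces through set Matrigel. Combine Matrigel with an equal volume of packed 0.5 wt% alginate microgels at 4 °C, seed close to the surface, and warm to set. Add your reporter when branches form. Although both ingredients sound like barriers, their reputations do not predict this blend, which can take labeling from almost no organoids to most of them. The evidence comes from human breast cancer organoids, so first check branching and labeling in a few wells, with pure Matrigel, suspension-transduced and vector-free controls.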